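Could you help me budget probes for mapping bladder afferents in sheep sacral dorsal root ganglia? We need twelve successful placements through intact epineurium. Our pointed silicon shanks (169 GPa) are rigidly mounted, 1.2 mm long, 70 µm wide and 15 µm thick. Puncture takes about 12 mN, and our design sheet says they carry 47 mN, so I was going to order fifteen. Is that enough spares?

Change the design before counting spares. Your 47 mN assumes a pinned tip (K = 0.7), but even pointed tips skate on ganglia, and ganglia roll. Use the fixed-free value, K = 2, in the buckling load π²EI/(KL)², with I = wt³/12. That leaves only 5.7 mN, so expect some insertions to buckle.

Resize using t = [12F(2L)²/(π²Ew)]^(1/3), which gives about 19 µm. Update the puncture force F for that thickness, recalculate, and then add a margin. Supporting evidence is limited, so film insertions into fresh ganglia and budget spares from that success rate.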